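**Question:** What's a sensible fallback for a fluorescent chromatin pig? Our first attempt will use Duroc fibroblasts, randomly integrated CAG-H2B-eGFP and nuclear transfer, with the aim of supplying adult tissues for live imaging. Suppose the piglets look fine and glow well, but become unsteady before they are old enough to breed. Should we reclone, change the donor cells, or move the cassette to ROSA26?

**Best answer:** All three options keep the same strong promoter making the same biologically active protein. When an animal can't tolerate a gene's product, changing how the gene arrives may just reproduce the illness. Here you would still be loading cells with tagged histone, and could spend another year blaming the cloning.

Your scenario matches what CAG-H2B-eGFP pigs can do: normal cells, normal births, then severe neurodegeneration at three to five months. It also appears in offspring, which argues against a cloning artifact. Dose is probably the problem, although integration method and other construct features haven't been excluded. Single-copy CAG at ROSA26 is untested, and a safe site offers no protection from the protein itself.

Examine the brain, spinal cord and muscle of any affected pig, but make your next attempt, or better still your first, an ACTB knock-in. Place IRES-H2B-eGFP in the 3′ untranslated region using Cas9 and arms of about 1 kb, with no added promoter or drug marker. Half the brightness is what you should expect, and it's enough for live chromosomes in healthy breeding stock. Keep the line heterozygous, and check gait well beyond month five.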